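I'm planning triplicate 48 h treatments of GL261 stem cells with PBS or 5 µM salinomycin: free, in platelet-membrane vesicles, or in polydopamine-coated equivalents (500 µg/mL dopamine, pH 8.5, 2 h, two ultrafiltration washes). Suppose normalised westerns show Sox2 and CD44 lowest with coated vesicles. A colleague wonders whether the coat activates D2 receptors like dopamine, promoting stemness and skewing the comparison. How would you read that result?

I would read it as showing that the coated vesicles lower Sox2 and CD44 most effectively of the three salinomycin formulations, provided the difference is clear across your triplicates. Your colleague's D2 mechanism would not overturn that ranking.

The main reason is its direction. If the coat promoted stemness through D2 receptors, it would push Sox2 and CD44 up in the coated group, which is where you find them lowest. Any such effect would make you underestimate the formulation's advantage. To create a false advantage, the signalling would have to suppress these markers, the opposite of what is proposed.

The chemistry also makes strong stimulation unlikely. Dopamine activates D2 receptors by entering a small pocket within the transmembrane helices, where its protonated amine makes a key contact. Polydopamine is an oxidised, aggregated material in which many of those amines have cyclised, and a coating on a vesicle cannot enter that pocket as the free molecule does.

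That leaves unreacted or leached dopamine. You start with roughly 3 mM, some of which is consumed during coating. As a rough estimate, two washes at ten- to thirtyfold each would reduce the remainder a hundred- to a thousandfold, before further dilution into medium. Traces might still reach receptors early on, but dopamine oxidises over hours in ordinary culture medium at 37°C, so exposure should fade well before your 48 h harvest. Any lasting boost to stemness would again work against the result you observed.

Report the normalised band intensities relative to PBS, showing the individual replicates, and compare coated vesicles directly with uncoated vesicles and free drug. You can then state that, at 5 µM salinomycin for 48 h, the polydopamine-coated formulation gave the greatest reduction in these two stemness markers in GL261 stem cells.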